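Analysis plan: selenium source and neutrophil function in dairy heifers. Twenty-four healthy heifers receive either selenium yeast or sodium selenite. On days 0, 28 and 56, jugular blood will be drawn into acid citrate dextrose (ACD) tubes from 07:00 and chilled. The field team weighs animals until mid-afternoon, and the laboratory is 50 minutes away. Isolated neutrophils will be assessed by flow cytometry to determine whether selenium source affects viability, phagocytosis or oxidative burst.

Isolation will start by 10:00, three hours after the first draw. Subtracting 50 minutes for travel and 40 for packing, handover and margin leaves 90 minutes for bleeding, so a courier will leave as soon as tubes are packed at 08:30. Samples cannot wait for the team, because neutrophils undergo apoptosis even in chilled ACD or EDTA. Expect roughly a fifth to be nonviable by six hours and a third or more apoptotic by twelve. Because this limit rests on few animals, we will first check annexin V/propidium iodide viability in paired tubes processed immediately and at three hours.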